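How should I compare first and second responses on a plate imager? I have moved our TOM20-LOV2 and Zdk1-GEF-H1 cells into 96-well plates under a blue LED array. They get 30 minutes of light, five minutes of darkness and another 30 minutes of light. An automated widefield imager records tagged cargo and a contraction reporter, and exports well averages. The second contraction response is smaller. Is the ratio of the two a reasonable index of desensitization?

It is only reasonable if GEF-H1 went back to mitochondria between exposures. Five minutes is ample for LOV2 to revert, but your anchor tends to aggregate and can release well while recapturing badly. The second exposure would then have less cargo to release, which mimics desensitization.

Go back to single-cell images, because well averages blend cells that reset with cells that did not. Take the minimum cargo intensity in a region away from the nucleus and dense mitochondria, correct for bleaching, and compute R = (first lit plateau − end of dark gap)/(first lit plateau − baseline). Compare responses only where R is near 1 and mitochondrial labeling returns. Look for clumps, and state how many cells you rejected.

If few qualify, place moxBFP with flanking coiled-coil linkers between TOM20 and LOV2, and acquire its channel last to avoid triggering release. Dim the LEDs and extend the gap to over half an hour. Image at least twice the cells you need, as roughly half may still fail. That estimate has a narrow basis, so try one plate first.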